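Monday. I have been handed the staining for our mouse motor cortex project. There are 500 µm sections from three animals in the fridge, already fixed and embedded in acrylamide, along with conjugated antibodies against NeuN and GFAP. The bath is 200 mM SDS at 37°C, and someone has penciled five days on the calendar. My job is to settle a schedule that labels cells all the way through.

First I must let each antibody's depth profile set the clearing time. Under these conditions labeling tends to be best after one or two days and is already shallower at three, probably from epitope damage. Five days could give me beautifully clear sections with normal DAPI, a convincing surface and a poorly labeled middle.

So I'll pull sections from every animal on days one, two and three, wash them alike, and stain at 5 µg/mL at room temperature for just 20 hours to expose differences. I'll take complete stacks without touching the settings, segment each plane, and subtract the mean outside the mask from the mean inside. My score is the depth where that difference drops to half its peak. I need brightness beside it, since damaged tissue soaks up less antibody and may only seem better penetrated.

Other labs don't all see the same thing, so two days is provisional until I have my curves. Then I'll try a three-day stain and inspect the center for both markers.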